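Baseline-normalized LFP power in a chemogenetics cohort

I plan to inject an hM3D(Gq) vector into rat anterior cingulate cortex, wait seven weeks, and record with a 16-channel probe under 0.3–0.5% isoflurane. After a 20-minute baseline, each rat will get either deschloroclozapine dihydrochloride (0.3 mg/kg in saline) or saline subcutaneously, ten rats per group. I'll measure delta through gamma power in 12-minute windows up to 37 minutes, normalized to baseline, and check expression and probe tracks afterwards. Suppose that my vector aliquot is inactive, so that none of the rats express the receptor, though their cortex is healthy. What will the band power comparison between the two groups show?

With no receptor expressed, I am really comparing deschloroclozapine with saline in healthy, lightly anaesthetized rats. Any systematic difference would have to come from the drug or its formulation, since both groups share the surgery, probe and injection.

My first concern is native receptors. Deschloroclozapine is related to clozapine, and 0.3 mg/kg is above the roughly 0.1 mg/kg often used, so I can't exclude some binding to serotonergic or muscarinic receptors. However, its affinity for these is substantially lower than for hM3D(Gq), and it does not generate clozapine as clozapine N-oxide can. To separate groups of ten, it would need to shift power beyond the usual variation between animals, roughly tens of percent under light anaesthesia. I think any off-target effect at this dose is likely to be smaller than that.

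I also wonder about changing arousal. At 0.3–0.5% isoflurane, the injection may briefly desynchronize the cortex, and recovery from deeper surgical anaesthesia may gradually lower delta and raise faster activity. Those changes could be visible, but they should affect both groups alike. The tiny amount of acid supplied by the dihydrochloride should be quickly buffered in tissue.

I therefore expect no consistent difference between the groups in any band, from delta through gamma, in any window up to 37 minutes. Normalized power may wander from 100%, but the two groups should move together. Histology would show probe tracks without receptor expression, identifying the null result as a failed vector that says nothing about the effect of activating cingulate neurons.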